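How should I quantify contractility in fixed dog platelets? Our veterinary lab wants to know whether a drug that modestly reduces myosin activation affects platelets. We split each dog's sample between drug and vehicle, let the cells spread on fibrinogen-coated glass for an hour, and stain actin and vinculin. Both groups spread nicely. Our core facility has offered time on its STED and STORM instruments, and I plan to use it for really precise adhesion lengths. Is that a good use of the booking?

Best answer: Spend that time on how tightly the adhesions and bundles are packed. A platelet can lose around half its traction and keep its usual outline, and adhesion length hardly moves even at super-resolution. Your plan could give a very precise false negative.

1. Add 3 µM blebbistatin as a reference for mild inhibition. Process all of one dog's conditions together, keeping labelling, acquisition and blinking correction the same.

2. Record phalloidin by STED at roughly 20 nm per pixel. Draw lines across bundles at right angles, subtract background, and calculate integrated intensity divided by width. Stick to one width definition, such as full width at half maximum. Looser bundles score lower.

3. Co-stain myosin IIA, segment its clusters with a constant threshold, and take each cell's median cluster intensity. Look for dimming.

4. Use other coverslips for vinculin STORM with Alexa Fluor 647. Apply DBSCAN to regions within adhesions, initially with a 17 nm radius and a 15-point minimum. Once you have checked those values against your precision and the background in controls, lock them, and test that small changes leave your conclusion intact.

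5. Extract clusters per adhesion area, cluster area, localisations per cluster and density, meaning localisations divided by cluster area. Clusters should become bigger and more thinly populated. Don't read the counts as numbers of molecules.

6. Keep adhesion length, actin alignment and spread area as controls that should hardly shift. Ragged outlines, disordered actin and extra actin nodules would suggest stronger inhibition.

7. Pick regions blind in about 20 to 50 cells per condition. Average within each cell, summarise by dog, and make paired comparisons.

These expected changes rest on limited pharmacological evidence, and you cannot assume they carry over to dogs. Run a pilot to gauge effect size and variation between animals, and verify on microposts that looser packing accompanies lower force.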